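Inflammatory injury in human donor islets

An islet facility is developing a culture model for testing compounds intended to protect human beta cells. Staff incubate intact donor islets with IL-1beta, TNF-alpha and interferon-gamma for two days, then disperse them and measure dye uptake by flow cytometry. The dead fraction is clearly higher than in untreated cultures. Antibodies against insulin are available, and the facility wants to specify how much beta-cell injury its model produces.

An islet's dead fraction combines several cell types, and an agent's mechanism does not establish which ones died. In mouse islets, cytokines kill both beta and non-beta cells. Even streptozotocin can shift from selective at about 1 mM to almost universally lethal at 1.5 mM over 16 hours. Those limited mouse observations set no human thresholds, so selectivity must be measured in donor tissue.

Treat each donor's islets with vehicle and several cytokine concentrations. Collect floating cells together with the dispersed islets. Apply a bright fixable viability dye, then fix, permeabilize and stain for insulin, checking that treated beta cells remain distinguishable. Exclude debris and count living beta cells, living non-beta cells and all dead cells. Do not type dead cells, whose markers are unreliable.

Express each living population as a percentage of all cells, including the dead. Its treated percentage divided by its vehicle percentage estimates survival, provided counting beads show similar recovery.

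A selective condition lowers beta survival while non-beta survival stays close to one. If both decline, try lower concentrations. If none separates them, describe the model as general islet injury.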